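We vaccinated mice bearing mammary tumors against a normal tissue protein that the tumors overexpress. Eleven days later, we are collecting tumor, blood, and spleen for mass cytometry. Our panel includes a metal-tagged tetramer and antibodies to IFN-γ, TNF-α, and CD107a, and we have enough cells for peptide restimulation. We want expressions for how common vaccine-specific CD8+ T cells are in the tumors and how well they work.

Start with how a cell becomes a positive event. Let F be the true specific frequency among CD8+ cells, a the probability of detection by tetramer, and b the probability of detectable IFN-γ after stimulation. After background subtraction, the measured frequencies are T = aF and G = bF.

The obvious functional fraction is therefore G/T = b/a, which equals b only if tetramer finds every specific cell.

Whether tagged with metal or dye, tetramer stays bound only with sufficient receptor density and affinity. Recently primed, self-reactive cells in tumors may lack either. Yet hours of abundant peptide can trigger them, and even feeble producers score positive. Thus a can fall further than b, making G/T rise while function deteriorates. The procedure follows from this.

1. Perfuse before collecting tumors so that blood cells do not blur the comparison. Split each tumor and matched blood sample.
2. Measure T without stimulation. Measure G after five hours with about 1 µg/mL peptide, adding brefeldin A after hour one. Keep CD3-low and CD8-low events, since responders downregulate both.
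3. Subtract backgrounds, plot both frequencies, and calculate T/G = a/b. Values below one in tumor but near one in blood suggest local tetramer undercounting. Because F cancels, this measures only relative detection, and the true total remains unknown.
4. Since strong stimulation conceals poor sensitivity, run tenfold peptide dilutions. Divide by each sample's top-dose response and confirm a plateau. Lower tumor values at intermediate doses indicate reduced functional avidity.
5. Since positivity conceals weak output, compare IFN-γ intensity, TNF-α coproduction, and CD107a exposure among producers. Include spleen, as blood may also be impaired.
6. Digest spleen like tumor to expose processing artifacts, and measure receptor levels on unstimulated cells, since the ratio cannot separate density from affinity.

The evidence for a < b is narrow and the mechanism is inferred. High-affinity receptors or prolonged exhaustion may reverse it, so estimate the gap in your own mice.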